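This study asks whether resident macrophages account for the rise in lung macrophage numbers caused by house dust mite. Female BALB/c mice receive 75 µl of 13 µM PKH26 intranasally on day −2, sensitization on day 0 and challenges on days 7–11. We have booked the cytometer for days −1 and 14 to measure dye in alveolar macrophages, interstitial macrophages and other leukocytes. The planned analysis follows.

Checking specificity only at baseline and endpoint would miss transient dye uptake by dendritic cells, which can masquerade as resident macrophages even while monocytes, granulocytes and saline controls look clean.

We will add days 8 and 11, each with four labeled allergic mice, four labeled saline mice and one undyed allergic mouse for thresholds. Dendritic cells, distinguished from macrophages by CD64 and MerTK, will get their own labeled counts and fractions. If they turn positive, we will exclude them more strictly and corroborate residency independently. Early interstitial macrophage labeling will be recorded as a baseline rather than a failure.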